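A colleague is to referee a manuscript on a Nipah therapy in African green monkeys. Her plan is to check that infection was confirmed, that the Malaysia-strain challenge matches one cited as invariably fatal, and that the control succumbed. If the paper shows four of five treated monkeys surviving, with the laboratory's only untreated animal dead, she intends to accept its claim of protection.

Her checks could pass an inert therapy. Some infected African green monkeys survive this strain untreated, and the cited claim may rest on one comparable animal. One death is compatible with survival as high as 95%, so the authors' control cannot supply the baseline either.

She should ask how many comparable untreated animals stand behind the citation, and request concurrent controls in numbers set by a power calculation that allows some to live. Her report should require the authors to supply that comparison or describe protection as unproven.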